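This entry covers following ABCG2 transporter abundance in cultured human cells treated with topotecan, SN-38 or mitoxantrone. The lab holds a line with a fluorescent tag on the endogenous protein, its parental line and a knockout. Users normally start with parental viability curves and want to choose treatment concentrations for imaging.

Viability reflects how well the transporter handles each drug. Limited bacterial evidence shows that tags can preserve resistance to one analogue while reducing another's eightfold.

1. Measure half-maximal inhibitory concentrations for all three lines together on every drug, because topotecan cannot vouch for SN-38.
2. Accept partial loss if the tagged line always stays well above the knockout, since reporting expression does not require full activity. Otherwise, retag.
3. Base doses and mutant comparisons on the tagged line, because parental values can cause overdosing and exaggerate mutation effects.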